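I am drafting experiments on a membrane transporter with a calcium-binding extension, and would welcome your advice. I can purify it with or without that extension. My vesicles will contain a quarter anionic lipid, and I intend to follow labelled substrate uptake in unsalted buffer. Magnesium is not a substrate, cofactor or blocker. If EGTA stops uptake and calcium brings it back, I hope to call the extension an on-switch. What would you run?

I would change the buffers before running anything. Your rescue experiment varies calcium and total divalent cation together. For human citrin in similar vesicles, this can produce an off-on pattern even after the sensor is deleted. Your transporter may or may not share that behaviour, so include magnesium by default.

Form the proteoliposomes in the presence of 3 mM MgCl₂ and 5 mM EGTA. Make two assay solutions, each with 20 mM HEPES at pH 7.4, 5 mM EGTA and roughly 1.5 mM free magnesium. Treat that concentration as provisional. Add about 6 mM calcium to one, leaving 1 mM free. Use a chelator calculator to equalise free magnesium, and readjust the pH.

Measure both versions of the protein in both solutions. The shortened one must transport measurably, since deletion can weaken activity. Add a folded binding-site mutant, whose full activity would argue against magnesium standing in at the sensor.

If magnesium restores uptake and erases the difference, drop the switch claim. Keep it only if stimulation withstands additional magnesium and is missing from the active shortened protein.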